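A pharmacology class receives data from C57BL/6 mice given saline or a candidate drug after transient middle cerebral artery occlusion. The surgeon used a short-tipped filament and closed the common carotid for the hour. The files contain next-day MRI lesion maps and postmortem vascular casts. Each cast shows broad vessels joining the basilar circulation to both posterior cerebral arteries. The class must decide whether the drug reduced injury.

1. Most people would first compare edema-corrected infarct sizes. Is that appropriate?

Yes. Compare group means of 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume.

2. When would carotid closure distort that comparison?

In mice without a basilar connection, it can add posterior infarcts and roughly double the lesion. Prevention requires an open carotid, a temporary pterygopalatine tie, and a short coating.

3. Does that apply here?

No. Every cast shows the connection, so proceed normally. Reports of the complication are mixed, and you can confirm hippocampal and thalamic sparing on the maps.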